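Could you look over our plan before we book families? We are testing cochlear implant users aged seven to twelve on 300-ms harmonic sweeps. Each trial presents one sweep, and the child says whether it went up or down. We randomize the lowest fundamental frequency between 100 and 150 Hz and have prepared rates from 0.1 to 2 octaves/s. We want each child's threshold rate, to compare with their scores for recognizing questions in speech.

Switch to odd-one-out. Despite your randomizing, children will tend to call high sounds "up", including steep falls. Play a reference, then its copy and its reversal in random order, all spanning identical frequencies, and ask which differed. This tests discrimination rather than labeling.

Extend your rates to 11 octaves/s, since thresholds average roughly 2.5. That figure is tentative, so bracket each child individually. Fit each target direction separately with a loose lapse prior (0 ± 30%), and report where z(P_rising) + z(P_falling) reaches 0.77, with P the fitted accuracy and z the inverse normal.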